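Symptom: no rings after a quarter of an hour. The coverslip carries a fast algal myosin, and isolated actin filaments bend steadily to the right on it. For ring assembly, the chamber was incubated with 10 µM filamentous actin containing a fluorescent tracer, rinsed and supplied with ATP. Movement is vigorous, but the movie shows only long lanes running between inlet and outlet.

The likely cause is too much actin. Crowding appears to stabilise the lanes set up by perfusion, which filaments must leave to form rings. Adding actin makes this worse, and waiting only partly helps.

Divide the tracer count by the field area and the labelled fraction. Aim for about 15 filaments/µm² in a fresh chamber, trying 2.4 µM actin and rinsing before ATP. Expect mature rings in roughly ten minutes. This target is not established for every myosin, so try neighbouring densities, going higher if filaments merely circle alone.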